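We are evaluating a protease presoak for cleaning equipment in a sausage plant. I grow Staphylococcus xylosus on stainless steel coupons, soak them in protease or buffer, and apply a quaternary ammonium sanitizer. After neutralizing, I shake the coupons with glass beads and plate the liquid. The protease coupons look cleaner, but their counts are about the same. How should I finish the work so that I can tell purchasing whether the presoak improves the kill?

Check that both treatments reach the plate equally dispersed, starting with a microscope slide of each bead-shaken suspension. Staphylococcal clusters can survive shaking, and each grows as one colony. If protease separates them, the same number of survivors gives more colonies, which could offset better sanitizer action. Identical handling does not prevent this.

If cluster sizes differ, wash the neutralized samples, divide each in two, and give one portion mild sonication. Find the duration by increasing it until counts stop climbing, while verifying that it does not harm a well-dispersed broth culture. Then confirm that particle sizes agree across treatments. You will need to validate these conditions on your own coupons.

Include buffer-only and protease-only coupons that receive no sanitizer. A rise with protease alone points to cluster breakup. Plate the soak liquids and rinses as well, since cells washed away can cancel that rise and may still be alive.

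Once dispersion matches, lower total counts with the presoak support a better kill. If totals remain equal, tell purchasing that you detected no improvement in killing.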